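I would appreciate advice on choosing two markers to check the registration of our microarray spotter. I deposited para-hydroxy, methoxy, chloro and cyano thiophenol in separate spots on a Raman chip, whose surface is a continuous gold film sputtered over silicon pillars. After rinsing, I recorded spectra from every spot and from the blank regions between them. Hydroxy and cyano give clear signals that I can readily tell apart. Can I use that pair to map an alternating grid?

Spectra like yours arise when thiols bind to textured gold, whose local optical fields amplify their Raman scattering. The same compounds need more careful selection on suspended citrate gold. There, displacing citrate reduces repulsion, and donors such as hydroxy can make the particles aggregate, so one shortlists by positive Hammett constant. Your gold is a film fixed to silicon and has no dispersion to lose. Choosing by spectrum is appropriate, and you can go ahead with hydroxy and cyano.

Print the alternating grid, then rinse it as before. Keep one pure spot of each marker and a blank area as references. Map with a step several times smaller than the spot diameter, holding laser power and exposure constant. Repeat an acquisition at one position to confirm that illumination is not changing the signal.

After baseline subtraction, fit each pixel to the two reference spectra, using the nitrile band near 2225 cm⁻¹ to confirm the cyano assignment. Calculate each spot's centre and subtract its programmed position to obtain the registration error.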